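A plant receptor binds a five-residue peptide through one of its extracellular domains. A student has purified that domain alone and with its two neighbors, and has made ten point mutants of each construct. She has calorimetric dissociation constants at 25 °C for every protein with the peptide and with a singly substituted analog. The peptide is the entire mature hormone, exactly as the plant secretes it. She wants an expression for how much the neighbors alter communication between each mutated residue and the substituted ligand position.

Each titration reports the free energy of forming one particular complex, so anything derived from it depends on the ligand used. When that ligand is a dye-labeled fragment, strong distal couplings can disappear on native extension despite similar affinity, and a longer peptide must be tested before crediting the neighbors. Here the syringe holds the whole hormone, with no missing flanks and no dye. The ordinary comparison applies.

1. Write the binding free energy as G = RT ln K, with the dissociation constant K expressed relative to 1 M. At 25 °C, RT is 0.592 kcal/mol.

2. Let Kw describe the wild-type pair and Kp the mutant protein with the hormone. The protein mutation costs RT ln(Kp/Kw).

3. Let Kl describe wild-type protein with the analog and Kpl the mutant protein with the analog. The same mutation now costs RT ln(Kpl/Kl).

4. Independent substitutions would make these costs equal. Their difference therefore defines the coupling: C = RT ln(Kp/Kw) − RT ln(Kpl/Kl) = RT ln[(Kp × Kl)/(Kw × Kpl)]. If the two changes together weaken binding more than additively, C is negative. State this, since some authors reverse the sign.

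5. Evaluate C in both constructs. They share the ligand and mutations, so the neighbors' contribution is D = C(multidomain) − C(isolated).

6. For small independent errors, the uncertainty in C is RT times the square root of the sum of the four squared fractional errors in K. The uncertainty in D is the square root of the sum of the two squared uncertainties in C. Check these estimates by repeating several whole cycles. Even with errors of 0.1 kcal/mol per coupling, a D below about 0.2–0.3 kcal/mol carries little weight.

Wherever D reproducibly stands clear of its error, the student can conclude that the neighbors change that residue's coupling to the tested hormone position.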